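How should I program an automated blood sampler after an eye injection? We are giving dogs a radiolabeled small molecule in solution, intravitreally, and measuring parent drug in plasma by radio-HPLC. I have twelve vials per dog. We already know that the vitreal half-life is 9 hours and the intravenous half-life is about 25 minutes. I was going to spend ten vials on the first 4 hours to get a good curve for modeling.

Spread them out: try 0.5, 1, 2, 4, 8, 12, 16, 20, 24, 28, 40 and 54 hours. Your schedule assumes that drug leaving the vitreous reaches blood immediately, but a comparably slow stage in between can push the peak to 10–24 hours. That isn't seen with every drug or in every lab, so test it.

Beforehand, simulate with and without a transit compartment, letting it drain at one-third to three times the vitreal rate. Afterwards, freeze your known vitreal and intravenous rates, fit the transit rate to plasma, and compare both curves with your measurements.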